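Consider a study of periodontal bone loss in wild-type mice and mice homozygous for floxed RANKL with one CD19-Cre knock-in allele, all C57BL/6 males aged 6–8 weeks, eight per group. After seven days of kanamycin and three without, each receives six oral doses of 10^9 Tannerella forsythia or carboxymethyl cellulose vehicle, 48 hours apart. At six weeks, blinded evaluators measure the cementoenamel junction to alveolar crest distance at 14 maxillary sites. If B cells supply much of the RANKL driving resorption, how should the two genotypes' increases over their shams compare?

Each genotype is compared with its own sham, so I need to ask what that subtraction removes. Deleting RANKL in B cells might alter baseline bone, and the lines might differ slightly in tooth eruption or crest height. Those offsets appear in both the infected and sham animals of a genotype and should largely cancel. To distort the increases, a baseline difference would have to change susceptibility substantially. That seems unlikely, since normal remodelling relies mainly on RANKL from osteocytes and other osteoblast-lineage cells.

What wouldn't cancel is a difference that appears only upon infection. The Cre knock-in disrupts one copy of CD19, so the mutants have less of this B-cell coreceptor as well as lacking B-cell RANKL. A weaker response to Tannerella could then look like protection from the deletion. But one functional copy supports broadly normal B-cell development and responses, and it would take a major impairment to mimic the loss of a principal RANKL source. I'd expect a small contribution at most, though CD19-Cre mice without floxed alleles would make the attribution tighter.

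I also wonder about incomplete deletion, which would leave some B-cell RANKL and narrow the gap. CD19-Cre typically recombines in the large majority of mature B cells, however, so escapees should soften the effect without hiding it.

If B cells supply much of the RANKL driving resorption, I expect infected wild-type mice to show a clear increase in junction-to-crest distance over their shams, and the conditional knockouts to show a substantially smaller increase, possibly little above their own shams. Some residual loss would fit, because T cells and periodontal stromal cells can still make RANKL. The comparison to test is the difference between those two increases, meaning the genotype-by-infection interaction, with the 14 sites combined into one value per mouse.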